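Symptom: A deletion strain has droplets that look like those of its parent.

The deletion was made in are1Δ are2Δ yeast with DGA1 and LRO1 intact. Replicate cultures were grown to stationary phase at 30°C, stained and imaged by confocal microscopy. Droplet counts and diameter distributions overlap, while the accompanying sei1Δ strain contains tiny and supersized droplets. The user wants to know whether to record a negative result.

Action: Record that the deletion has no detectable effect on droplet morphology under these conditions. Growth at 30°C can hide defects in cells that make only steryl esters, because their droplets are scarce and small. Such strains need 24 hours at 37°C to build up enough droplets for a sensitive test. Your strain retains Dga1 and Lro1 and stores triacylglycerol, so seipin defects are strong at either temperature, consistent with your positive control. There is no reason to regrow it warmer. Report the counts and distributions alongside both controls, stating the background and temperature.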